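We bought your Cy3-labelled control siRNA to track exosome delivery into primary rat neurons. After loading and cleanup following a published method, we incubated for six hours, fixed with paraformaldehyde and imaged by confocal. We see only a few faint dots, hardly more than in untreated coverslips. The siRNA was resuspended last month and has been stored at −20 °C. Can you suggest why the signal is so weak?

Most likely, very little siRNA remained with the exosomes after cleanup, as loading is often inefficient and small preparations are easily lost. A month at −20 °C should be fine. I would check these in order:

1. Loading or recovery was poor. Measure Cy3 in the input, cleanup fractions and final preparation against a dilution series, adding 0.1% Triton X-100 throughout to relieve quenching. If the dye is mostly in the free fraction, optimise loading, but check vesicle recovery too. With only tens of micrograms, one ultracentrifugation can lose nearly all the signal, probably through poor pelleting. In that case, add the whole loading mixture, in a cell-compatible buffer, and compare with free siRNA at the same final concentration. If you need purified material, scale up, try size exclusion and verify recovery. Electroporation can precipitate siRNA, so include a mock loading without exosomes.

2. The dose or uptake was too low. If the preparation is clearly fluorescent, try three and ten times as much in a small volume of conditioned medium, comparing 6 and 24 hours.

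3. Imaging is missing the signal. Transfect a spare coverslip with 25 to 50 nM siRNA and process it identically. If that is also faint, check the stock's fluorescence, skip permeabilisation, and collect z-stacks with 561 nm excitation and a wider pinhole. Imaging live will show whether fixation is losing signal.

Start with the fluorescence measurement, since it takes about an hour and needs no neurons. If loading stays poor, cholesterol-conjugated siRNA associates with vesicles much more readily, although it needs its own vesicle-free control because it also enters cells unaided.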